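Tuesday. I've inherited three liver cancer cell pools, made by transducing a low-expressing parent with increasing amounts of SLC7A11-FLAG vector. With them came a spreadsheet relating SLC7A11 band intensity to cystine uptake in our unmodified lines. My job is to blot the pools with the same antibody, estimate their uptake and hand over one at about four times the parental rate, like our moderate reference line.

I could read uptake off that curve, but it describes endogenous protein and will probably flatter these pools. Added SLC7A11 tends to accomplish less, perhaps because other transporters already occupy the SLC3A2 it needs. That rests on a handful of tagged lines, so I can't just apply a discount.

I'll run labelled cystine uptake on unstressed pools, parent and reference together, within the linear range. Fold uptake is blank-subtracted counts per cell over the parent's. Whichever pool matches the reference gets handed over, and I expect its band to look too strong.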